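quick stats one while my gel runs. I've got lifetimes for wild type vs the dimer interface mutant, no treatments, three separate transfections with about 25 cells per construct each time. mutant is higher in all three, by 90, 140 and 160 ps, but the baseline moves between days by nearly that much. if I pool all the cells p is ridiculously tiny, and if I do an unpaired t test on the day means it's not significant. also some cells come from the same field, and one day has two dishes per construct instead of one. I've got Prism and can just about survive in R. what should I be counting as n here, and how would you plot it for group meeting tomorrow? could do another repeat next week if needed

Your n is three transfections, paired by day. Average cells within each dish, then dishes within each day, giving one value per construct per day. Shared fields and extra dishes then can't inflate n.

Run a paired t test in Prism (Column table, one row per day), which removes the baseline drift. Your differences give a mean increase of 130 ps, 95% CI about 40 to 220, two-tailed p about 0.025.

Show a SuperPlot, with faint individual cells coloured by day, large day means on top and a line joining each pair. If time is short, Prism's before-after graph will do.

That's enough for tomorrow. A fourth repeat is worthwhile for publication, but decide now and include it whatever it shows.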